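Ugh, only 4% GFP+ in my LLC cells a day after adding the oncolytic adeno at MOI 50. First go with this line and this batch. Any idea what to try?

That may be normal for LLC, which takes up Ad5 poorly, probably because of low CAR. With an untested batch, though, I'd run A549 alongside before blaming the cells.

Try LLC at MOI 50, 200, 500 and 1,000 and A549 at 1 and 10, with uninfected controls. Infect at about 70% confluence in half the usual volume with 2% serum for two to four hours, then top up. Read by flow at 24 and 48 hours, keeping the floaters because LLC attaches loosely.

1. If A549 is mostly green at 10 and LLC climbs with dose, entry is the likely limit. Use the lowest dose that gives enough positives, or try spinning the plate at 1,000 g for an hour.
2. If both are dim, suspect the dose or batch. Check the titer units, since 50 particles per cell may be only 1 or 2 infectious units, then retiter a fresh aliquot on HEK293.
3. If A549 is bright but LLC barely shifts, check what drives GFP. Infection can stall early in mouse cells and leave a reporter dark, especially a late or replication-dependent one, so stain or blot for E1A instead. If LLC expresses E1A, keep it for immune studies, since it may still respond in mice.

If E1A also stays low, or you need strong transgene expression, an RGD-modified fiber, CAR-expressing LLC or a more permissive line such as CMT64 would be the next move. Expect little spread in LLC even with good entry.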